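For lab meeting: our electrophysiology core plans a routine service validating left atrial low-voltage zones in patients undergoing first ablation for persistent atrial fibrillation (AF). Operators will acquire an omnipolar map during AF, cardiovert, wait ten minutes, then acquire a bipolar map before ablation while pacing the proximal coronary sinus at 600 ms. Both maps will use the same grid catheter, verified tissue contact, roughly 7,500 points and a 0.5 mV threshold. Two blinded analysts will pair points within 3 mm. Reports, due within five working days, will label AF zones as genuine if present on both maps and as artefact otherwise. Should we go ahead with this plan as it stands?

The labelling rule assumes that the second map measures the same property as the first, so that disagreement implies error. Poor contact, sparse sampling and reader bias are reasonably controlled by the shared catheter, verified contact, dense maps and blinding. Cardioversion can shift the patient or alter chamber geometry, but small registration errors should mainly affect zone borders. Post-shock stunning is chiefly mechanical, and ten minutes should allow the immediate electrical effects of the shock to subside.

Cardioversion and pacing, however, do more than provide a stable recording. They remove the rapid, disorganized activation that helps determine voltage in AF. At fibrillatory cycle lengths, often below 200 ms, incomplete recovery, functional block and colliding wavefronts reduce electrogram amplitude. At 600 ms, the same tissue recovers fully and activates more coherently, generally giving larger signals. A site could therefore correctly read below 0.5 mV in AF and well above it during pacing. It might be healthy muscle activated chaotically or diseased muscle whose conduction fails only at high rates, and these two maps cannot distinguish those possibilities. Using an identical threshold does not make the rhythms equivalent.

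Coronary sinus pacing also imposes a particular wavefront direction. Bipolar amplitude falls when a wavefront travels perpendicular to the electrode pair, whereas omnipolar voltage is much less dependent on orientation. The reference map can thus contain its own misleadingly low readings and falsely confirm an AF zone. Since rhythm and recording method change together, neither more points nor blinding can separate their effects.

The plan should not proceed as it stands, because it carries a substantial risk of systematically reporting real, rhythm-dependent low voltage as artefact. The five-day turnaround keeps those labels out of the initial ablation, but they could still misdirect a repeat procedure. The service should instead compare omnipolar maps in both rhythms and report zones as low voltage in both, in AF only or during pacing only, without calling them genuine or artefactual.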